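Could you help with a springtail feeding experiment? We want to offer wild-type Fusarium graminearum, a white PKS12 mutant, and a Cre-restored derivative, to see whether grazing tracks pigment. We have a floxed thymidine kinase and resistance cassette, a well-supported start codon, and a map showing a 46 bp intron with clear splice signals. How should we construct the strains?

Your control depends on a repair that leaves a trace in the gene. Traces in tightly packed elements can reduce function even when the known signals are spared. That intron looks inviting, but the loxP left there can delay and weaken pigmentation, possibly through poor splicing. Springtails might then treat the restored strain like the mutant, and you would wrongly blame something other than pigment.

Insert the cassette about 7 bp upstream of the start codon instead. It still turns colour off, and its scar can have very little effect. Delete nothing, and make sure the scar introduces no start codon. Treat protoplasts with Cre, select on about 60 µg/L fluorodeoxyuridine, and confirm excision by PCR. Not every lab sees the same pattern, so verify that several excisants match wild type at the culture age you will feed.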